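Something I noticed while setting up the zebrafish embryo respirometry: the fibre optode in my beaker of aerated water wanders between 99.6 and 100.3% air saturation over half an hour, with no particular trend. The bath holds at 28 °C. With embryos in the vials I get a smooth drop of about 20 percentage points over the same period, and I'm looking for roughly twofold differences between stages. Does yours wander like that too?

That much wander is normal for a fibre optode, and there's nothing to fix. A band of about ±0.35% air saturation with no trend is what you'd expect from ordinary measurement noise and tiny temperature fluctuations. Optodes are also noisier near air saturation than at low oxygen, because their signal is more strongly quenched there.

Your embryos produce a drop nearly 30 times the whole range of the wander, and fitting a slope over half an hour averages most of that noise away. A twofold difference between stages will be easy to resolve, and variation between vials will matter much more than the sensor.

I'd go ahead with the experiment. Include a vial of embryo medium alone in each run so you can subtract background respiration, check for trapped bubbles when sealing, and leave the first few minutes out of the fit while the temperature settles. Record the embryo number and water volume for each vial so you can compare oxygen use per embryo.

If a later stage consumes twice as fast, it will reach about 60% saturation in the same half hour. For those vials, use fewer embryos or fit only the part above roughly 80%, so that you compare all stages over the same oxygen range.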